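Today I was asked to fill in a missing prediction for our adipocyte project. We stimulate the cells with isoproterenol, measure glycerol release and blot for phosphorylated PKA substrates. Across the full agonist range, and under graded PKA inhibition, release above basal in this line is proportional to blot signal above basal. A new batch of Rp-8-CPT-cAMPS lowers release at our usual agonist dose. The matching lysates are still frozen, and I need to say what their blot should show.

Both measurements arise from PKA activity, with the blot summing many substrates and glycerol release depending on a few. They would part company if those few could sustain full release while overall phosphorylation fell. I would then expect more inhibition on the blot than in the release assay. Here, though, release stays proportional to phosphorylation even as PKA is inhibited, so it has no extra reserve. I will make the ordinary prediction: subtract basal release, calculate the fraction lost with antagonist, and expect the stimulated bands to lose about the same fraction.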